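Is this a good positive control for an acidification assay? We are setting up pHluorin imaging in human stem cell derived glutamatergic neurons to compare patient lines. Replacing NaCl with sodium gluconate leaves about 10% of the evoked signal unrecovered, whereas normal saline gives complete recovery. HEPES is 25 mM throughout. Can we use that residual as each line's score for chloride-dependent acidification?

First test one line in six baths: chloride, gluconate and methanesulfonate, each at 5 and 25 mM HEPES. Your score could largely reflect the saline recipe.

Vesicles capture bath buffer as they form. With chloride present, this hardly affects their final pH. Without it, pumping is thought to stall early, so the endpoint depends on how many protons the buffer absorbs. Equal HEPES therefore does not make the comparison safe. A gluconate residual can vanish in 5 mM HEPES, or with non-buffering methanesulfonate even at 25 mM.

Change baths shortly before imaging, scale traces from baseline to the end of stimulation, and fit an exponential with a free plateau. For the acidification rate, apply MES saline at pH 5.25 immediately after the train, image at about 5 Hz, and fit the protected signal's decay. An unstimulated quench gives background and exchange speed.

If only slowing survives across substitutes and buffers, score the rate. If the residual survives everywhere, examine retrieval, free calcium and a true chloride requirement. The evidence is limited to hippocampal cultures, so let these controls decide for your cells.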